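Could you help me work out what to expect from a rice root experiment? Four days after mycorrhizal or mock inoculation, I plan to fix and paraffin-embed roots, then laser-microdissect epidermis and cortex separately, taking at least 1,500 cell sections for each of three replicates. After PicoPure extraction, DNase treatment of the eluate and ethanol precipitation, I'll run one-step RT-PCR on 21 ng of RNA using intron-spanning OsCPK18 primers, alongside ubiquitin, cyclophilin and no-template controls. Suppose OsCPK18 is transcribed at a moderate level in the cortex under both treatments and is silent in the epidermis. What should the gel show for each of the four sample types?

Roughly a thousand or more cells' worth of RNA should provide ample template for a moderately expressed gene. Paraffin processing fragments RNA, but a short amplicon and the usual 35 to 40 cycles should accommodate that.

Genomic DNA could in principle make the silent epidermis look positive. However, it would have to survive DNase treatment and then yield a product of the spliced size. Intron-spanning primers give either a larger genomic product or none, so this is unlikely to mislead. Cortical carryover during dissection is also unlikely with clean cuts, since the exodermis and sclerenchyma separate the epidermis from the cortical parenchyma in rice.

The gel should therefore show an OsCPK18 band of the expected cDNA size in both mycorrhizal cortex and mock cortex, and no such band in either mycorrhizal epidermis or mock epidermis. Ubiquitin and cyclophilin should amplify from all four sample types, confirming that the epidermal RNA is usable, and the no-template lanes should be blank apart from possible primer-dimer. The two cortical bands should look broadly similar, although endpoint brightness is only a rough guide to abundance.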